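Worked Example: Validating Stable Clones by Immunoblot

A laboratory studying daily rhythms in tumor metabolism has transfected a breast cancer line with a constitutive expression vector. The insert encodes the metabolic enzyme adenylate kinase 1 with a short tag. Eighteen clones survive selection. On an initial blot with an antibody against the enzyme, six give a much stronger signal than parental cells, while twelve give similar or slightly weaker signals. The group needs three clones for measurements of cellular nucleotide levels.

Before ranking clones by abundance, ask whether the introduced protein controls its own production or that of a stabilizing partner. The repressor CRY1 does both, so a working CRY1 clone can contain less total protein than its parent and must be judged by target repression. Here the insert is adenylate kinase 1, which transfers phosphate between nucleotides and is not a feedback repressor of its own gene. Its product should add to the endogenous enzyme, and the ordinary screen for increased protein is appropriate.

1. Take forward the six strong clones. The other twelve show no useful increase and can be set aside.
2. Grow the candidates beside parental and empty-vector cells, matching culture format, density and harvest time so that the samples are comparable.
3. Probe with a tag antibody to establish that each clone makes a product of the expected size. Reject any that make only fragments.
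4. Load equal amounts of lysate and probe for the enzyme itself, keeping the signal within the detector's linear range. If tagged and endogenous bands separate, add them together.
5. Divide each enzyme signal by the total protein stain for its lane. Divide that value by the corresponding parental value to obtain the fold increase.
6. Repeat with independently prepared lysates, retaining clones whose increase clearly exceeds the variation among controls.
7. Assay adenylate kinase activity per milligram of lysate protein, since a tag can interfere with an enzyme's function.
8. Choose three independent clones with increased abundance and activity. Freeze early stocks, and repeat the blot after several passages to check that expression persists.

The nucleotide measurements should play no part in this choice, because they are the outcome under investigation. Using three clones helps distinguish an effect of the enzyme from a peculiarity of one colony. The selected lines can properly be described as overexpressing adenylate kinase 1.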